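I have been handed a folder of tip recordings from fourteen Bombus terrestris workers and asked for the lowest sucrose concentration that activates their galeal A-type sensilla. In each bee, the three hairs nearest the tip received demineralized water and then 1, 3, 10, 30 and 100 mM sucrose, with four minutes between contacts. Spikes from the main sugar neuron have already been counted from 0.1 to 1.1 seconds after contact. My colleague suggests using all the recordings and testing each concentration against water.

I will compare each concentration with water using every hair in the folder, as suggested.

I would hesitate if the set included hairs 4–6, counting from the tip. Those fire more to plain water, and their water spikes cannot be sorted from the main sugar neuron's. Because dissolved sugars can suppress that firing, the blank would overstate the background during a sucrose contact. Neither subtraction nor an additive position term would repair that, and I would have to keep only hairs 1–3.

But these recordings all come from the three hairs nearest the tip. They are already the quiet positions, so I have nothing to discard, and water is a reasonable reference.

I will keep the counts separate by hair and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and an error distribution that suits the residuals. After correcting the five comparisons for multiplicity, I will send my colleague the lowest concentration that significantly exceeds water, along with the step below it.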